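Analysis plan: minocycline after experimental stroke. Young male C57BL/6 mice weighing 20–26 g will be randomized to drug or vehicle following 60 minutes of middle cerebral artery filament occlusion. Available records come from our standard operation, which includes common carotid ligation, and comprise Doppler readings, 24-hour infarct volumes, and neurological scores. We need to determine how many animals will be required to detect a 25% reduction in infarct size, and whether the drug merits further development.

Existing records will not be used to set sample size. Around half of this strain lack a basilar connection to the posterior cerebral artery, and carotid ligation can add posterior infarcts that nearly double their lesions. A chance imbalance of such animals could imitate or conceal a drug effect.

A fresh pilot and the main experiment will both leave the common and internal carotids open. A 0.23 mm filament with a 1.5 mm coating will enter through the external carotid stump, sparing the posterior artery's origin. The pterygopalatine artery will be tied during occlusion to restrict collateral supply. Doppler reductions not exceeding 80% will prompt checks of filament position and that tie.

The endpoint will be 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. For 80% power at two-sided 5% significance, each group needs approximately 16 × (SD/difference)² mice, where SD comes from the pilot and the difference is a quarter of its mean.

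Because this technique has limited and inconsistent support across laboratories, we will first inspect pilot hippocampal and thalamic sections. Infarcts there will trigger review of coating length and carotid patency.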